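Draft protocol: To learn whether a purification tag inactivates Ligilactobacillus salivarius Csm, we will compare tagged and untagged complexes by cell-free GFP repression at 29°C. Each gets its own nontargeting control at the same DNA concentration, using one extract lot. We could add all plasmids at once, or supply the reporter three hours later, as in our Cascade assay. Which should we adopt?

Comments: Unequal expression burden might seem the danger, but each construct's matched control accounts for it.

The second option carries a waiting period over from another enzyme. A wait alters both the enzyme's assembly time and the age of its surroundings, so its benefit may not carry over too. Cascade gains from pre-expression, whereas these Csm complexes can lose all visible repression, and the reason hasn't been established. Both versions could then read like their controls, leaving you unable to tell a harmless tag from a ruinous one. Take the first option:

1. Choose several guides early in the GFP transcript, since late sites may fail even with active Csm. Use the same guides for both constructs.
2. Combine 1 nM Csm plasmid, 0.5 nM reporter and any polymerase plasmid with the mix at time zero.
3. Read straight away for 16 hours, and confirm that untagged Csm represses before judging the tag.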